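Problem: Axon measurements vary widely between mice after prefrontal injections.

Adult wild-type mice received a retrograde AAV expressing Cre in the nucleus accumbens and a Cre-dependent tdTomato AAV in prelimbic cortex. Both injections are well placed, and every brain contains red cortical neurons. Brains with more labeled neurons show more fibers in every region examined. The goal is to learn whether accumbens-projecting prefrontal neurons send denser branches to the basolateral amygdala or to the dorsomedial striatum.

Likely cause: The number of transduced neurons differs between animals, which scales all the raw measurements together.

What to rule out: Prefrontal tracing can mislead when a transgenic line is trusted to select the layer it labels in primary cortex. Ntsr1-Cre, for example, may mark either layer 5a cells projecting to accumbens or mainly layer 6 cells projecting to thalamus. Findings differ among labs, so users of that line must confirm their founder, counterstain the layers, and inspect both targets.

These mice are wild type, and Cre arrives by retrograde transport from accumbens. The cells are selected by the very projection under study, so there is no assumed layer specificity to validate. Continue with standard quantification.

Procedure:

1. Take an evenly spaced series through each brain, for example one section every 300 micrometers.
2. Immunostain tdTomato in all series under the same conditions, since native fluorescence misses fine branches.
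3. Outline the basolateral amygdala and dorsomedial striatum using consistent anatomical landmarks.
4. Collect confocal stacks at systematically chosen positions within each outline. Keep the objective and acquisition settings constant, and avoid choosing fields by brightness.
5. Trace the axons. For each region, divide total axon length by total imaged volume to obtain density. In striatum, exclude the thick bundles of passing fibers.
6. Divide amygdala density by striatal density within each mouse. This largely cancels differences in the number of labeled cells.
7. Summarize the ratios with the mouse as the unit of replication. A ratio above one means denser labeling in the amygdala.

Interpretation: Report the result as the branching pattern of prelimbic neurons retrogradely labeled from accumbens. If the ratios still vary widely, check that section levels match and sample more fields in the sparsely labeled brains.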